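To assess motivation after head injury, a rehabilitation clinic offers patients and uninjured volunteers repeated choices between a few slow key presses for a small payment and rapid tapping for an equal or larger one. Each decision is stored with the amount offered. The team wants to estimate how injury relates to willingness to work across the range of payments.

The natural first move is a mixed logistic regression on everyone. Its bell-shaped random effects, however, may fail to absorb people who choose rapid tapping on every trial.

Let their share be p, and let everyone else tap rapidly at rate f. The group averages p + (1 − p)f. Subtracting controls (C) from patients (P) gives:

Difference = (1 − pC)(fP − fC) + (pP − pC)(1 − fP).

The first term reflects people who respond to payment. The second is positive whenever more patients are always-hard responders. It peaks at low payment, where f is small, and can cancel a deficit at high payment. Each group's reward slope also shrinks by the factor 1 − p.

So estimate p and f separately. Count always-hard and always-easy responders by group, apply Fisher's exact test, and report contrasts at each payment with and without them. Prespecify which fit is primary and show both, since exclusion mechanically lowers the mean more where more always-hard responders leave.

Roughly threefold imbalances can occur in psychiatric samples, but findings vary. Check whether head injury produces any imbalance in yours.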